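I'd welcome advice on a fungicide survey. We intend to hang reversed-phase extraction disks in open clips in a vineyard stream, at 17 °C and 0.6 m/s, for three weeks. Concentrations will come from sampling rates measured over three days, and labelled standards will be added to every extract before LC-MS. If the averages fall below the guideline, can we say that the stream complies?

Ion suppression is the familiar concern, but your labelled standards should correct for it.

You are, however, stretching a short calibration over a much longer exposure. A rate measured on fresh material holds only while that material remains sound and far from equilibrium. If your disks lose sorbent or stop accumulating, dividing by all 21 days will understate the concentration, and the stream could pass falsely.

Uncovered Empore anion-exchange disks can become structurally unsound and awkward to process after about seven days in fast water. Nobody knows why, so I can only suspect the same of yours.

Before claiming compliance, put spares in the stream and try processing them weekly. Meanwhile, use uncovered disks only for screening over one to four days. For averages, try a 0.2 µm polyethersulfone membrane, check whether it holds back your fungicides, and calibrate over the whole intended period. Covered anion-exchange disks can have half-times to equilibrium of just six days, so measure yours and change samplers within the shortest.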